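A hasty observer would say that cancer cells deprived of glutamine have a blocked stress pathway, because the usual dose of the inhibitor CX-5461 no longer raises the protein p53. Yet a higher dose can bring the response back. The cells have become harder to provoke, for reasons unknown.

A feeding rat's chin can likewise seem insensitive when pressed with filaments selected for paws, although stiffer ones make the animal flinch. In each case a stimulus adequate elsewhere falls below the local threshold, and an existing capacity goes unrecorded.

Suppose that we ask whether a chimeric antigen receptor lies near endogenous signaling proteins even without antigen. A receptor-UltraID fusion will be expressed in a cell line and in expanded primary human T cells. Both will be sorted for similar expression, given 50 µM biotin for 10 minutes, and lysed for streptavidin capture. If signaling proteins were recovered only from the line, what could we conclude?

Identical treatment need not be sufficient treatment for both. The biotin pulse, like the inhibitor dose and the paw filaments, was developed for the readier responder. In expanded primary T cells it can produce no detectable labeling at all, perhaps because their carboxylases compete for biotin. Declaring the receptor free of signaling partners in these cells would therefore be unjustified.

Labeling must first be made to work, which can take tenfold more biotin and hours. Leave the T cells in normal biotin-containing medium and start at 500 µM for 16 hours, or about 2 hours if timing matters. Wash thoroughly, since free biotin competes for the beads. Interpret a missing partner only once overall labeling exceeds the no-added-biotin control and differs from that of an inert control fusion.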